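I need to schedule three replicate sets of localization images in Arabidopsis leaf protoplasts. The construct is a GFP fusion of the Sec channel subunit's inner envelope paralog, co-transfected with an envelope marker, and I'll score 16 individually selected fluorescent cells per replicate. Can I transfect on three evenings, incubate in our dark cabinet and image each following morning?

Transfection efficiency will vary between days, but that hardly matters when I score only expressing cells.

Photographing a transported protein at a fixed time does risk catching it short of its destination, in every replicate alike. The thylakoid subunit, SCY1, does exactly that: it stays stromal in darkness, and needs a lit incubation, best timed to the plants' day, to finish its journey.

That trap requires a stroma-to-thylakoid step, however. My paralog lives in the inner envelope, has no such step to make, and is known to localize correctly in darkness. I'll book the three mornings, give each batch 12 dark hours in W5 at 22 °C, and correlate GFP with the envelope marker, treating each preparation as one replicate.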